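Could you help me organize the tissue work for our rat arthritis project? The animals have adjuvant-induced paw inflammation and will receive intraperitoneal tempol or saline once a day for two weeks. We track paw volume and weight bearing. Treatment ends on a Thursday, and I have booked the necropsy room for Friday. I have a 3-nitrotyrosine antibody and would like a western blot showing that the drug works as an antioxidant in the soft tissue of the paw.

Add an injection on Friday and take the tissue shortly afterward, starting with an interval of 30 minutes. Tempol is short-acting. In imiquimod-inflamed mouse skin, it lowers 3-nitrotyrosine within half an hour, yet the signal returns to diseased levels by the next day despite improving pathology. Thursday's dose could likewise leave no trace on your blot.

1. Pilot the interval first. The mouse evidence is thin, does not establish the peak or duration, and may not transfer to rat paws. Compare tempol with saline at 30 minutes, at a few hours, and just before the next dose would be due. Include healthy rats.
2. On Friday, measure paw volume and weight bearing before injecting. If a fresh dose could disturb other terminal assays, use separate rats for the blot and collect them after Thursday's injection.
3. Give saline on the same timetable and match the time since arthritis induction. Space the injections to suit your dissection speed, so that every rat has the same wait. Excise and snap-freeze the tissue directly after euthanasia.
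4. If you want to know whether suppression lasts, keep additional tempol and saline groups for collection at 24 hours.
5. Homogenize in 2% SDS buffer with protease inhibitors and run about 50 µg of protein. Many proteins are nitrated, so measure the entire lane against a loading control such as GAPDH.
6. Confirm that arthritic saline rats have more signal than healthy rats. Only then compare tempol with saline within each collection time.

Report the interval with your result. An early drop that is gone a day later means transient suppression, and a negative late blot alone does not mean the drug failed. A drop is compatible with less peroxynitrite but does not identify the nitrating agent. Do not swap in carbonyls or 4-hydroxynonenal adducts without checking that they respond to both arthritis and treatment.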